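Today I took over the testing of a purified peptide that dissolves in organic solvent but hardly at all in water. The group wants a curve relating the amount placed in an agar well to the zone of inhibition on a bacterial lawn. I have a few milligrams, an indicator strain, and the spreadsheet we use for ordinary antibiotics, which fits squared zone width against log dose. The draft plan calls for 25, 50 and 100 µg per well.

My main concern is that these doses are all high and span only fourfold. The spreadsheet assumes that more compound gives a wider zone, and I would normally expect poor solubility just to flatten the top. Yet a hydrophobic peptide's zone can peak early and be gone at a tenfold higher dose. All three planned wells could lie above the active range. That behavior is thinly documented and unexplained, so I need a design that reveals it without presuming it.

1. I'll start with 0.05, 0.5, 5, 50 and 100 µg, plus a solvent control. Every well gets 50 µL, and I'll record concentration as mass divided by volume.

2. I'll fill in roughly twofold steps on either side of the best dose, especially between the last dose that inhibits and the next one up that doesn't.

3. I'll set the distance between wells from the largest pilot zone plus a margin, whichever dose produced it.

4. If heavy loadings are blank, I'll rerun them next to an active dose diluted from that very stock. Inhibition by the dilution alone rules out degraded material and an unresponsive lawn as explanations.

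5. Should analogs follow, I'll try them near this peptide's best dose first, but give each the full series before calling it inactive.

6. I'll graph every dose, including those with no zone, and state the lowest active, best and highest active doses. If the top dose still inhibits, I'll say that the upper end wasn't reached.

If zones grow throughout, the spreadsheet is fine within the tested range. If they decline, I won't fit a rising or saturating curve across the drop, since it could predict a full zone where none exists. I would then look for precipitate and run broth dilutions, reading every concentration. Continued inhibition at high concentrations in broth would suggest a delivery problem in agar, though neither check is a validated diagnostic.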